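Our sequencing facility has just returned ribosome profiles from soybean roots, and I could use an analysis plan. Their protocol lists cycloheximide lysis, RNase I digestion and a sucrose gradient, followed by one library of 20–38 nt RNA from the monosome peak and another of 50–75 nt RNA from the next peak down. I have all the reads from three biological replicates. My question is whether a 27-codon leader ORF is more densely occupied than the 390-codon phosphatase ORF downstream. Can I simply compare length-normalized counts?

Work out footprints per codon for both ORFs from the monosome library, just as you intended. After removing rRNA and tRNA reads, align the rest, set an offset for every length that shows triplet phasing, and sum the assigned reads. Divide the leader total by 27 and the phosphatase total by 390. If the first density reliably exceeds the second across replicates, you can report higher monosome occupancy on the leader ORF.

I would have hesitated had the facility kept just 27–36 nt. That choice throws away fragments of around 21–25 nt from ribosomes awaiting a tRNA in the A-site. Since these can be concentrated near the beginning of an ORF, very short ORFs probably lose a larger share of their signal. Not every group sees the same pattern, and splitting your start-codon profile by length will show whether your roots do.

Your facility collected from 20 nt upward, however, so those ribosomes are already counted and the ratio needs no adjustment. Paired ribosomes were also saved, in the second library, which you can present alongside it.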